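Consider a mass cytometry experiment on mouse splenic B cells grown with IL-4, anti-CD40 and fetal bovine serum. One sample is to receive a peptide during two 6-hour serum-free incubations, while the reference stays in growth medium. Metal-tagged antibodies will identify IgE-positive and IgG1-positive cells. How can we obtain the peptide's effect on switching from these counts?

The samples differ in both peptide and handling, so:

Observed difference = peptide effect + handling effect.

Serum withdrawal contributes almost nothing to the last term for IgG1. For IgE it contributes a loss, because serum's glucocorticoid activity supports that switch. IgG1 therefore cannot correct IgE.

To cancel the term, give the reference identical washes and incubations. To sustain IgE switching, supplement every serum-free incubation in both samples equally with 2% B-27 or, if protein is unacceptable, 100 ng/mL corticosterone or dexamethasone. Then subtract the matched reference's IgE-positive percentage from the peptide sample's.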